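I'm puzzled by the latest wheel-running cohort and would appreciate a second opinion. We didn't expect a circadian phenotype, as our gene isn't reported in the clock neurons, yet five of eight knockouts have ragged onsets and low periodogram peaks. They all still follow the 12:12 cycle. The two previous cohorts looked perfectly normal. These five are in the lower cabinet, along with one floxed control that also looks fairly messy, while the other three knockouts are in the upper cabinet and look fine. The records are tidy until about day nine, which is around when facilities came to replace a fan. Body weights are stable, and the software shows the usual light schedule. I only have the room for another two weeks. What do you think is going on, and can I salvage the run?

This looks like a lower cabinet problem caused by the fan replacement, and you can probably salvage the run. The timing, the messy control and the normal knockouts upstairs all argue against a genotype effect.

There are three causes to check today, likeliest first:

- Light may be getting in during the dark phase, through a disturbed seal or from an indicator LED. The software only shows what was commanded. Inspect with dark-adapted eyes, leave a light logger at cage level in each cabinet for 24 hours, and cover any source with foil tape.
- The new fan may be adding vibration, noise, drafts or heat. Compare cabinets with a phone accelerometer, sound meter and temperature logger, and have facilities remount or replace it if they differ.
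- Wheels or sensor cables may have been knocked. Spin each wheel a known number of turns and check the counts. Simultaneous gaps across channels suggest a recording fault.

Take those readings before changing anything, then fix the fault. If you haven't found it within a day, move all six mice to the upper cabinet or another verified one. Recovery there would largely settle the question.

Allow three or four days on 12:12 for onsets to tighten. If you need free-running period, use the remaining nine or ten days for constant darkness, which is enough for a reasonable estimate, provided the cabinet is light-tight. Change cages before darkness starts. If the mice haven't settled, keep them on 12:12 and rely on your earlier cohorts.

Keep days one to eight and all the upper cabinet data. Exclude the disturbed interval for every lower cabinet mouse regardless of genotype, and report why. Rerun the periodograms on equal windows before and after day nine, since peak height depends on record length.

Only if the knockouts stay ragged after the control recovers would I follow up a possible sensitivity to disturbance. Next time, balance genotypes across cabinets.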